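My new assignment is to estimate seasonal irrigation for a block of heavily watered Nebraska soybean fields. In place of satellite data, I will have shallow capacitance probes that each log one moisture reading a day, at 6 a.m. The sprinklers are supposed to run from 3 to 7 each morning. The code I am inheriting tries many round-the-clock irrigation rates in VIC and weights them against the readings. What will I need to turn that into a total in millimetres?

The probes will log while the sprinklers are running, yet the code spreads each day's water over 24 hours. In VIC simulations of Nebraska cropland sampled at 6 a.m., that mismatch puts totals about half too high, because the model adds water to reach the wetness that pulses produce. Swapping a satellite for probes leaves the mismatch intact. The weekly curve could correlate beautifully with pump records and still be too high.

My first job is to confirm the real hours and days with the farm manager. I will then make every ensemble member deliver its water within those hours, letting only the amount vary.

Labs have reached differing results on this, so I want the size of the effect in my own setup. I will make three runs with the same weather. Run A gets 300 mm continuously, run B gets 300 mm on the morning timetable, and run C gets 360 mm continuously. Using each run's mean 6 a.m. surface moisture, the sensitivity is S = (C − A)/60. Provided the response is roughly linear, (B − A)/S gives the error in millimetres that the inherited code would make.

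Next I will set the assimilation windows to about 24 days. They admit less bias from noise than 10-day windows, although they cannot rescue a wrong timetable. I will also note the rainfall, since noise inflates estimates most readily when irrigation is under about four times the rain.

Then I will compare the model with probes on similar unwatered ground. An offset above 0.01 cm³/cm³ can move the total by more than a fifth.

If the manager confirms the hours, I will report the estimate made with them. If nobody can, I will repeat run B for each believable timetable, keeping the constant rate if all the errors are tolerable and otherwise reporting the range of retrievals across those timetables.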